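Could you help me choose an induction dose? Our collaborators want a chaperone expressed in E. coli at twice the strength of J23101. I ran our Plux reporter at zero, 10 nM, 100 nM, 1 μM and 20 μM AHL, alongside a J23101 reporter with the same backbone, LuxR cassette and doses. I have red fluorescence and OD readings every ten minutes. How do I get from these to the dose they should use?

Use only your zero-AHL J23101 wells as the reference. LuxR with AHL can repress J23101, so dose-matched ratios could reach two while real expression still falls short.

First, subtract backgrounds and average S = (dF/dt)/OD over exponential growth, where F is fluorescence. Next, divide every Plux value by that single reference value, and interpolate the dose that gives two.

Keep the treated reference wells as a diagnostic. This repression has not been widely characterized, so estimate your own loss at each dose as 1 − S(J23101 with AHL)/S(J23101 without AHL).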